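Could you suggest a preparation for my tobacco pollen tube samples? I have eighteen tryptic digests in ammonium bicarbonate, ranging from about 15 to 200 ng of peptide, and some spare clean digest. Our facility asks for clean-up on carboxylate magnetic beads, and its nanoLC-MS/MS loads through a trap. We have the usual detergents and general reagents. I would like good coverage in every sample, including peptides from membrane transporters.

At nanogram inputs, clean-up removes a meaningful part of the peptides, probably through adsorption, and the hydrophobic ones you care about are especially vulnerable. Your most useful change is to add mixed-length polyethylene glycol (PEG) ahead of the beads. Near the bottom of your range, it may give about a third more total signal than unprocessed digest.

Please leave SDS on the shelf. A test on your richest sample could mislead you, as the beads can clear 5% from 250 ng, whereas 1% with 10 ng means losing roughly three identifications in four.

1. Dissolve equal amounts of PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% in total.
2. Spike each 14.25 µL sample with 0.75 µL for 0.1%. For 0.01%, dilute the stock tenfold first. Going up to 1% can reduce identifications.
3. Pipette in 6 µL of washed 1:1 hydrophilic and hydrophobic carboxylate beads at 50 µg/µL, regardless of peptide amount.
4. Bring to 95% acetonitrile with 399 µL and mix. Allow 5 minutes on the bench and 2 on the magnet, then discard the supernatant.
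5. Wash the beads by resuspension in 500 µL acetonitrile, and repeat.
6. Recover the peptides in two 54 µL portions of 2% acetonitrile. Pool these, centrifuge at 20,000 × g for 10 minutes and retain the liquid.
7. Concentrate, acidify and submit in vials containing 0.001% PEG 20,000.

This approach has had limited testing, so settle the dose on your spare digest. Prepare three replicates each of 0, 0.01 and 0.1% PEG and an unprocessed control. Examine peak width and log2 intensity ratio across retention time, watching for weak late eluters, and take the lowest dose that delivers the whole gain. Let the facility know that traces of PEG will remain, since nobody has established the long-term effect on instruments.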